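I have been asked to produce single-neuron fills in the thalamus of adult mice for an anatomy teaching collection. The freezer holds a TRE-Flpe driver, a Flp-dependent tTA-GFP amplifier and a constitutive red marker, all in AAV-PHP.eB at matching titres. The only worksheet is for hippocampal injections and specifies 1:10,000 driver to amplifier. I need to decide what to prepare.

My first thought is to copy the worksheet, but getting virus into a neuron will not be enough. Background Flpe has to flip an amplifier before feedback starts, and cell types differ greatly in how easily they manage that. CA1 suits 1:10,000–1:1,000, cortex about 1:300 and Purkinje cells about 1:30. I have no figure for thalamus, so I need a wide search that includes plenty of driver.

I will try 1:10, 1:100, 1:1,000 and 1:10,000 in replicate. Each tube gets 3 µl amplifier, 1 µl twofold-diluted marker and 1 µl driver, diluted about 3.3-, 33-, 333- or 3,333-fold. I must not make the series by diluting a finished mixture, because activation falls nonlinearly as cells receive fewer genomes.

Three weeks after injecting 250 nl, I will count green neurons among red ones. Strong red with little green means more driver, while faint red points to delivery or tropism. I will keep the ratio that separates arbors just outside the injection centre. If nothing lights up, I will consider another serotype.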